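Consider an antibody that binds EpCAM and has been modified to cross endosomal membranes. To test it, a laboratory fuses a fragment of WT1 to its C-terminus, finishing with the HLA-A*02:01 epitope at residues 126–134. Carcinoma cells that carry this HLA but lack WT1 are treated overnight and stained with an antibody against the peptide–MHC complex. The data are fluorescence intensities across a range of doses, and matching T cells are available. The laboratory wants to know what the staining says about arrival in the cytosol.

A peptide–MHC complex gives signal however the peptide reached the groove. After subtracting untreated cells, we therefore have:

Signal = presentation through the cytosol + loading by other routes.

The first term requires escape, proteasomal cleavage, TAP transport, N-terminal trimming, and export. The second can be large without any of these, because an N-extended epitope with a finished C-terminus can load surface MHC-I while still fused. For a construct ending at residue 134, this may be most of the signal in culture. We need a design that removes the second term and preserves the first.

1. External loading needs a finished C-terminus, so continue the native sequence past it. One residue is enough to block loading.
2. The proteasome must now remove that extension. Tails of one to six residues fail to be presented, probably through poor cleavage, so use at least seven and preferably 13–16. Here, that means ending at about 147–150.
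3. An epitope joined directly to a glycine-serine linker may not be presented, so keep about 15 native upstream residues, starting near 111.
4. Cold stops uptake but permits surface loading. Incubate cells with fusions of several tail lengths for 3 hours at 4 °C and, separately, for 18 hours at 37 °C. Start near 4 µM for staining or 0.2–1 µM for T cells. Select the strongest that is positive only at 37 °C.
5. True delivery needs binding and escape, so require background signal from HLA-matched EpCAM-negative cells and from an escape-deficient carrier.
6. It also needs processing. TAP knockout should substantially lower presentation. Inhibiting the proteasome, ERAP1, or ER-to-Golgi transport should nearly abolish T cell activation while sparing responses to pulsed minimal peptide. Partial inhibition suggests mixed routes. Read interferon-gamma, since drug toxicity confounds lysis.

The mechanisms are inferred and the lengths derive from one epitope on one platform, so step 4 must settle the choice for WT1.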